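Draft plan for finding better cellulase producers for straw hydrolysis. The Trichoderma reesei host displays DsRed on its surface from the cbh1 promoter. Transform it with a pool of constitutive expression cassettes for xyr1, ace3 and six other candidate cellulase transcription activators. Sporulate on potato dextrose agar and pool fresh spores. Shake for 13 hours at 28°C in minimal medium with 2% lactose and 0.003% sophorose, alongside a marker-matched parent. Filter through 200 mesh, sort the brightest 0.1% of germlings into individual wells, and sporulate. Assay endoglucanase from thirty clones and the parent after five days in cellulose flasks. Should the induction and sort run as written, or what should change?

A germling could reach the brightest 0.1% without being a better producer, most obviously by being bigger or by travelling in a clump. Fresh pooled spores and a common 13-hour incubation limit differences in development, while the mesh removes large tangles. Some size bias will survive, but it costs only places among the thirty clones, because brightness is not the final evidence. The marker-matched parent shows how much of the bright tail arises without an added activator.

The more serious challenge is whether the medium conceals the differences being sought. Lactose with sophorose induces cbh1 in the parent too, so one might be tempted to sort without inducer for better contrast. That would select for inducer-independent expression, however, whereas the stated goal is higher output in a cellulose culture, where induction occurs. Activator supply can still limit transcription in induced cells, and nothing here suggests that the reporter is saturated. Sorting under induction therefore asks the relevant question.

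Timing could also defeat the screen if the spores had not germinated or DsRed had not matured. Thirteen hours at 28°C is a reasonable point for short germlings, the activators are constitutive, and sophorose acts quickly. Waiting much longer would trade extra signal for hyphae that sort badly. Fluorescence carried over from sporulation is unlikely to dominate, since potato dextrose agar does not favour cbh1 expression. Surface attachment also keeps the signal with the cell that made it.

Finally, early cbh1 activity is only a proxy for sustained enzyme secretion. The major cellulases share regulators, though, and the five-day endoglucanase comparison with the parent tests a native product directly, exposing clones that merely make more reporter.

Run the induction and sort as written. I am fairly confident that they will enrich for stronger cellulase producers, and the planned flask assay will identify which clones are really improved.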